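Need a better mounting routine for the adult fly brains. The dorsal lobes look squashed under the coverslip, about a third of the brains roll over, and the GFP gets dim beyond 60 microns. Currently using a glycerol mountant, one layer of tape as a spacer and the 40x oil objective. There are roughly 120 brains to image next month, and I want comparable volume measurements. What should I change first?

Change the spacer first, since compression ruins volume measurements. Use about 200 to 250 microns, from an imaging spacer or stacked coverslip bridges, under a No. 1.5 coverslip.

To stop rolling, settle the brains in PBS onto a poly-L-lysine-coated coverslip, all in the same orientation, with the region of interest nearest the glass. Then step them through increasing glycerol and equilibrate overnight in mountant.

The dimming is probably largely refractive index mismatch, so use a glycerol objective if available. Otherwise, keep the oil lens and try a mountant near 1.52, such as ProLong Glass, checking shrinkage and working distance. Anti-GFP staining helps if the signal remains weak.

Pilot ten brains, then keep fixation, mounting time and z-step constant for all 120, mixing genotypes within each batch.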